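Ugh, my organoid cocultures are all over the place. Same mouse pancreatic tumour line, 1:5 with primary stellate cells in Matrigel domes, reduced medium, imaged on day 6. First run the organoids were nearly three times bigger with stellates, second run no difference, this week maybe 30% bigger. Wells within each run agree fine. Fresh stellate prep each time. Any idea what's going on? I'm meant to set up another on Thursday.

The stellate preps are the likeliest cause, since their activation state and purity shift with each isolation and day on plastic. First compare the organoid-only wells across runs, though. If those grew better when the effect vanished, suspect growth factor carryover, Matrigel lot or starting fragment size.

For Thursday, match the stellate culture age to your first run and count viable cells. Wash the organoids twice in reduced medium, seed counted single cells, and use one lot of growth factor reduced Matrigel. Include organoids alone in both reduced and complete medium to confirm there's growth to rescue, and run two stellate preps side by side if you can.

If the preps differ, compare Acta2 for activation, and Msln and Upk1b against Dpt for mesothelial cells, which can co-purify in mouse gradient preps and might contribute. Then pool several clean preps, freeze early-passage aliquots and thaw on a fixed schedule, confirming key results with independent preps.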